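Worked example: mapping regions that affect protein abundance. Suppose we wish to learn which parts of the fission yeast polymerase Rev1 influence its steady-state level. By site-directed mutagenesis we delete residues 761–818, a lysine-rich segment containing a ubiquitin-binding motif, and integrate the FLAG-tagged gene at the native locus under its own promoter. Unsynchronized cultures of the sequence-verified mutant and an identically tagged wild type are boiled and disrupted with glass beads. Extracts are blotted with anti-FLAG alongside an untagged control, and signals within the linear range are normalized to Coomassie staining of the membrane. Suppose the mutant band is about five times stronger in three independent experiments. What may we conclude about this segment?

I first want to know whether a stronger band really means more Rev1. Both strains carry the same tag at the native locus under the same promoter, so copy number and antibody recognition are matched. The untagged control identifies the band, and linear signals normalized to total protein make the comparison quantitative.

Could the deletion change how much Rev1 I detect without changing how much the cells contain? Removing a lysine-rich segment might alter extraction or transfer, or collapse ubiquitinated forms into the main band. To explain the whole result, though, about four fifths of the wild-type protein would have to be missed while the mutant was recovered. Boiling and bead disruption limit proteolysis and differences in extraction, and losing 58 residues from a protein this large should barely affect transfer. Ubiquitinated forms are also usually a minority of a protein's pool. I would not expect these effects to approach fivefold.

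I also wonder about the unsynchronized cultures, because Rev1 abundance varies through the cell cycle. A mutant that accumulated in a Rev1-rich phase would give a stronger band indirectly. However, a fivefold rise in the population average would require a major redistribution of cells. That is unlikely from a small deletion in a nonessential translesion polymerase in undamaged cultures, and nothing described suggests an arrest.

I conclude that residues 761–818 are needed to keep Rev1 at its normal low steady-state level under these conditions, since deleting them raises its abundance about fivefold. A role in promoting degradation is a reasonable hypothesis, but the blot does not establish slower turnover or show whether the lysines, the ubiquitin-binding motif or local folding is responsible. A cycloheximide chase, an mRNA measurement and separate point mutations would address those further questions.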